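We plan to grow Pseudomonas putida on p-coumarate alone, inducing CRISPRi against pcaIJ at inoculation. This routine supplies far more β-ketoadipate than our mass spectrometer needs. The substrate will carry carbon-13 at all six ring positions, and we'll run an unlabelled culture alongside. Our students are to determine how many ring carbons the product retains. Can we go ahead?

You are growing cells under a restriction, so it's reasonable to ask whether those that dodge it will take over. In Candida, recovered deletion mutants can all carry additional chromosome changes, possibly because the others die. For your strain, induction during lag may enrich weakly repressed cells, and it does yield less product than induction in early exponential growth with three or more doublings to spare.

That may well happen in your flasks, but it could only mislead you if the answer depended on the amount of product or the strength of repression. You are measuring the mass of a molecule. Strongly and weakly repressed cells make it through the same reactions, and you have ample signal. Go ahead with induction at inoculation, and have the students read the mass shift between labelled and unlabelled product.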